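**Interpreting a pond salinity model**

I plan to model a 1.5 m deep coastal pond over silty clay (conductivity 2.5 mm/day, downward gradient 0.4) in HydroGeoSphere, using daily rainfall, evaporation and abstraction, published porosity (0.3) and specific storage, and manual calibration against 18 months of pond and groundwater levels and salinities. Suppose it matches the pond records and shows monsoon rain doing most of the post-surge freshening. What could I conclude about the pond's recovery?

Let's put the water fluxes side by side. Seepage is 2.5 mm/day times 0.4, or 1 mm/day, so draining one pond volume takes about four years. If we assume roughly 1.5–2 m of monsoon rain in four months, we get about 15 mm/day, against perhaps 4 mm/day of evaporation. Manual calibration may leave several parameter sets fitting equally well, but we would need about ten times the conductivity for seepage to rival that rain. The water levels should expose such an error.

Could salt stored in the clay come back? With porosity 0.3, pore water descends about 3 mm/day. Taking a rough diffusion coefficient of 0.00004 m²/day, diffusion competes with that flow over only a centimetre or so. While the gradient stays downward, little buried salt returns, and plausible changes in porosity or specific storage won't alter that.

We also need to separate dilution from removal. Rain adds water, but salt leaves only through overflow, abstraction and seepage, and dry-season evaporation concentrates what remains. Losing roughly 0.5 m from 1.5 m would raise salinity by half. Our model includes evaporation, and 18 months covers a dry season, so the records test this rebound.

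We can reasonably conclude that monsoon rain drives this pond's freshening, with groundwater exchange secondary. Recovery should come in wet-season steps, with partial dry-season rebounds, and take longer after weak monsoons. The modelled salt mass will show how much recovery is permanent, although a fresh pond does not imply fresh groundwater beneath it.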